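Drying citric acid costs gelatin capsules burst pressure

In lacquered gelatin capsules that use citric acid and bicarbonate to burst an outlet, pre-drying the acid slows pressurization and delays bursting. Without enteric covering, drying it for storage costs more than half the burst pressure.

The likely explanation, not directly tested, is that the wet outlet has longer to weaken. Alternatively, it may stretch to failure under prolonged load. The advice holds either way.

If only pressure matters, dry the air instead. Leave the citric acid monohydrate undried, assemble and seal the capsules in foil pouches at 15–19% relative humidity, and store them at room temperature. Avoid desiccant, which makes gelatin brittle. After three days, expect later bursts at similar pressure, so slower does not always mean weaker.

If burst time must also stay unchanged during storage, dry both acid and air, then recover the pressure. Vacuum-dry the acid at 55 °C for three nights and desiccate it for a week. Use 191 mg with 228 mg bicarbonate per size 000 capsule.

Replace the lacquer beside the powder with Tecoflex polyurethane, applying six coats at 2.2% w/w, then three at 7.5%. Cover the body and outlet with three coats of 7% w/w enteric Eudragit L100-55, about 13 mg altogether. Assemble and pouch at 15–19% humidity.

Allow 30 minutes in simulated gastric fluid before transfer to intestinal fluid. The covering and this wait together raise burst pressure two- to threefold. Tecoflex raises it further, but does not help alone. Avoid longer waits, because shells can rupture after about an hour.

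For another design, first compare burst times and pressures of dried-acid and undried-acid capsules made the same day. If dried-acid pressure suffices, simply dry both acid and air. Otherwise, soak empty, vented, non-enteric capsules in simulated intestinal fluid with pancreatin at 37 °C, one group for each burst time. Inflate both rapidly to failure at the same rate. If longer-soaked outlets are clearly weaker, soaking contributes, so try shielding them. If both stay strong, suspect prolonged load and try reinforcing them.

This advice applies to drug-free, UV-crosslinked capsules with 0.5 mm outlets in simulated fluids, and performance varies with laboratory humidity. With enteric covering, later bursts have little association with lower pressure. Without it, capsules burst in gastric fluid too. Stability beyond three days isn't established, and non-enteric capsules lose pressure by about two weeks even with dried acid and dry air. For ordinary effervescent tablets and powders, dry ingredients and desiccant remain right.

For up to three days of storage, dry only the air if a drifting burst time is acceptable. Otherwise, dry both and add the two coatings.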